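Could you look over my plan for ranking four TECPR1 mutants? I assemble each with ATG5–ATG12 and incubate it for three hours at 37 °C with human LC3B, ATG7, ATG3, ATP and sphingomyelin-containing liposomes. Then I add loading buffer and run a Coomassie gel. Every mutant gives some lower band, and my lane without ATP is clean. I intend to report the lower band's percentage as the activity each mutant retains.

Repeat the reactions and isolate the liposomes before ranking anything. Even a dead mutant could give that band, because ATG7 alone converts LC3B and ATP into a soluble AMPylated form that can share LC3B-II's position. Your clean lane doesn't exclude this, as both forms need ATP.

1. Add a reaction without ATG3, which permits AMPylation but blocks conjugation, and another without liposomes. Use precleared proteins.
2. Spin for 30 minutes at around 180,000 × g before adding loading buffer. Confirm liposome recovery with a fluorescent lipid.
3. Take off all the supernatant straight away. Adjust pellet and supernatant to identical volumes and run matching amounts in neighbouring lanes.
4. Using unsaturated, background-corrected signals, divide the pellet's lower band by the total LC3B in both lanes and multiply by 100.

Credit a mutant with lipidation only if its pellet signal exceeds the control pellets. Don't rescue the old gels by subtracting a no-ATG3 value, because stronger ligases may leave less intermediate. The error has no standard size, but each supernatant's lower band will show you yours.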